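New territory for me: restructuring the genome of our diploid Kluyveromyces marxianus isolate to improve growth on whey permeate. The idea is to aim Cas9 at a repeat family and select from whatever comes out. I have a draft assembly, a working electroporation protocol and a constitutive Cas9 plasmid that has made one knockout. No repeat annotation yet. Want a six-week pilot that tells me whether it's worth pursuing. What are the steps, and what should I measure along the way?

I'd test whether repeat cutting yields better growers than selection alone. In week 1, annotate repeats with RepeatModeler and RepeatMasker, checking copy number by read depth because drafts collapse them. Choose three guides with roughly 5 to 30 dispersed sites. If repeats are scarce, multiplex unique intergenic guides. Measure baseline growth on your actual permeate.

In weeks 2 and 3, clone and electroporate the guides in triplicate, alongside no-guide and knockout-guide controls. Record colonies per microgram. Constitutive cutting should reduce recovery sharply, so scale up or use fewer targets if nothing survives. Cure the plasmid, freeze the pools and karyotype about ten survivors per guide by pulsed-field gel or long reads. If none has changed, fix cutting first.

In weeks 4 and 5, passage three pools per guide and three no-guide pools in permeate at process temperature and pH. Daily 1:100 transfers give about 90 generations. Use one permeate batch throughout.

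In week 6, compare isolated clones for growth rate, lag, biomass and lactose consumption, and send the best for sequencing. I'd continue if rearranged clones from independent pools beat the evolved controls by around 10% and retain that advantage after nonselective growth. If the controls do equally well, ordinary adaptive evolution is the cheaper route.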